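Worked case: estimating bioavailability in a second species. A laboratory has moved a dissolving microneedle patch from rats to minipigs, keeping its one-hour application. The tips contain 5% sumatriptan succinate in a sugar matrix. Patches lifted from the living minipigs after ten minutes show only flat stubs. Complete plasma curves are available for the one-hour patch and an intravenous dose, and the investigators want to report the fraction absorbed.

Before carrying an application time across species, consider whether the tips have time to leave the backing. Tips made mostly of poorly soluble drug can persist for days in living minipig skin, despite working well in rats. Removing them early takes away most of the dose.

That difficulty does not arise here. A small amount of soluble salt is carried in sugar, and the needles have already disappeared after ten minutes in the target animal. One hour leaves ample margin, and groups with days of wear would add nothing useful.

Keep the schedule and perform the standard calculation. Find the area under each plasma curve (AUC) by the trapezoidal rule. Add the tail, which is the last measurable concentration divided by the terminal elimination rate constant. Then calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose).

Report the mean and the spread among animals. Multiplying F by the load gives the absorbed mass. A prompt fall in plasma concentration is expected for this rapidly cleared drug, since the patch was never intended to leave a depot.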